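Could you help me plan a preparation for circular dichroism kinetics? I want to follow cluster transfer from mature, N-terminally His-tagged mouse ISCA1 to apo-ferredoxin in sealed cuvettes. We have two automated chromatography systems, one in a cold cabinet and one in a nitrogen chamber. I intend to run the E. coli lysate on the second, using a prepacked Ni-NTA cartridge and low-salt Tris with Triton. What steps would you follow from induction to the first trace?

Use the system in the cold cabinet, open to air. This construct can precipitate during anaerobic purification, possibly through marginal solubility combined with differences in handling. In air it comes off the column with close to one [2Fe–2S] cluster per dimer, the same type it carries in aerobically grown E. coli. You can then choose the atmosphere for the kinetics separately.

1. Induce with 0.5 mM IPTG overnight at 20 °C. Be generous with culture volume, because solubility varies even in air and the yield can be modest.

2. Sonicate the cells in air in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF.

3. Clarify the lysate at 4 °C. Meanwhile, equilibrate the cartridge in the same buffer without DTT or PMSF.

4. Load, wash and elute with 200 mM imidazole. Triton absorbs at 280 nm, so follow 420 nm as well if your detector allows.

5. Scan the pooled fractions for bands at 320 and 420 nm. Measure iron, sulfide and protein, using a protein assay that tolerates your buffer. Aim for slightly less than one iron and one sulfide per monomer.

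6. Take the finished protein into the chamber and let it deoxygenate. Make sure it is clear, then record reference spectra of the donor, apo-ferredoxin and holo-ferredoxin in sealed cuvettes.

7. Mix a small amount of donor with apo-ferredoxin anaerobically and watch for the holo-ferredoxin spectrum. If you later switch to a [4Fe–4S] acceptor such as aconitase, include a reductant such as DTT.

ISCA1's cluster content and donor activity are not consistent from one laboratory to the next, so give steps 5 and 7 proper attention. Once your air-purified batch passes both, use it for the full kinetic series.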